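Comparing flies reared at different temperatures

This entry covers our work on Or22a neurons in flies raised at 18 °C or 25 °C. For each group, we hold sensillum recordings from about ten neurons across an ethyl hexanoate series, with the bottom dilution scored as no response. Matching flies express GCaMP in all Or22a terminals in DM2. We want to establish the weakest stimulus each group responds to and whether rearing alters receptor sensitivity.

1. Image the dilution scored as no response. DM2 combines dozens of axons on every presentation and can expose an increment that stays buried in an average of ten recordings.
2. Estimate the best achievable detectability, d′ = Δr√N/σ. Take Δr, the plausible rate increase, from the spike curve and its confidence interval. N counts labeled axons, and σ is the rate's trial-to-trial standard deviation. Twenty-five axons offer at most a fivefold gain over one, and less with correlated activity or poor optics.
3. Extract one ΔF/F trace from all labeled terminals and average repeats per fly. Small regions discard the benefit of pooling.
4. Include solvent and neighboring dilutions. A real signal should exceed the blank and grow with dose. The imaging advantage has had little testing, so our rig needs its own threshold.
5. Compare both groups' spike dose-response curves before claiming altered sensitivity. Cool rearing can enlarge terminal signals without detectably changing firing, and equal signals do not prove equal firing.
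6. If the measurements conflict, consider synapse number, presynaptic inhibition and calcium regulation first, because each acts after spikes are generated.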